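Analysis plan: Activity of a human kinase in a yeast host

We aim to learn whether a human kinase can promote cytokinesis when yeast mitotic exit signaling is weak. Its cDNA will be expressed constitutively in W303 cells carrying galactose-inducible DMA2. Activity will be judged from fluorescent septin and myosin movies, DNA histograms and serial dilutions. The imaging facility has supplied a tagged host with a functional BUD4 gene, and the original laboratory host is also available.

The host's BUD4 allele will be a design factor. Full-length Bud4 steadies split septin rings but can prevent some suppressors from completing division. Testing only the facility host could understate the kinase's activity, while dividing the assays between hosts could overstate it. Whether this applies to a human protein is unknown.

We will cross three factors in identically tagged strains: inducible DMA2 present or absent, kinase or empty vector, and functional or natively truncated BUD4. A knockout will not replace the truncation, as it can relieve the septin block unaided.

Every strain will be spotted and profiled, with uninduced comparisons. Cultures will receive galactose half an hour before leaving G1 and be followed into a second cycle. We will film all eight every two minutes.

Provided the vector control shows the defect, each host will receive separate verdicts for collar splitting or clearance, ring constriction, reappearance of 1C cells and proliferation. Constriction followed by 4C accumulation will count as partial rescue, even if colonies form. Every activity claim will name the host allele.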